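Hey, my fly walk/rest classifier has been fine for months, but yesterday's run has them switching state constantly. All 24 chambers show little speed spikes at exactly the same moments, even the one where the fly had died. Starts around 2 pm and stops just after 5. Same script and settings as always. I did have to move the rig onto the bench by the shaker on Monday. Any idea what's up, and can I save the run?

It's almost certainly the shaker, since a dead fly can only move if the rig or image does. Check who used it from 2 to 5, then confirm by filming empty chambers with it off and on. If chamber edges stay still but brightness jumps, look for lighting flicker instead.

The run is probably salvageable:

- With video, register frames to the chamber edges and retrack.
- With coordinates only, subtract the dead fly's frame-to-frame x and y displacement from the others before recalculating speed.
- If spikes remain, mask that window and treat bouts crossing its edges as incomplete.

Vibration also arouses flies, so for sleep or baseline activity I'd exclude those three hours regardless, and repeat the run if that night's sleep matters. Move the rig off that bench before the next one.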